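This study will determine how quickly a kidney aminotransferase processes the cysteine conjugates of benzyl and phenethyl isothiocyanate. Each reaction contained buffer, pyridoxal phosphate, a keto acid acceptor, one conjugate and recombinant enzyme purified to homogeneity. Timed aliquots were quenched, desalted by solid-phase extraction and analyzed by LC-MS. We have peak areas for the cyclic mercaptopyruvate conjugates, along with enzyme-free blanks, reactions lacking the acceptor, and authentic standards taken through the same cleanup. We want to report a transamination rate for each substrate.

The cyclic product will be read as a measure of transamination. That reading is unsafe in feces or tissue extracts, where unidentified enzymes may oxidize the amino group and give a 4-amino analogue that retains the cysteine nitrogen. The analogue can turn into the mercaptopyruvate conjugate during cleanup, so the product alone does not reveal which enzyme acted. Here the only enzyme present is a purified aminotransferase, which transfers the nitrogen to its cofactor and then to the acceptor. There is no amino-oxidizing enzyme to supply the analogue, so the ordinary kinetic analysis applies and nitrogen labeling is unnecessary.

1. Confirm each product by matching its accurate mass and retention time to the authentic standard.

2. Build a separate calibration curve for each product from the extracted standards, which accounts for cartridge losses and differences in ionization. Convert peak areas to concentrations within the calibrated range.

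3. Subtract the matching enzyme-free blank at each time point. Inspect the reactions lacking acceptor as a routine control, bearing in mind that cofactor can support a little product formation without sustained turnover.

4. Plot product concentration against time and fit the early linear portion, using points at which less than about a tenth of the substrate has been consumed. Early points also limit the effect of the conjugates dissociating in buffer.

5. Multiply each slope by the reaction volume and divide by the mass of enzyme to obtain specific activity, in nanomoles per minute per milligram.

6. Compare the substrates at matched conjugate concentration, acceptor concentration, pH and temperature. Treat independently prepared reactions as replicates, and give means with confidence intervals.

7. Report the values as transamination rates for this enzyme under these conditions. Its contribution to metabolism in an intact kidney lies outside the scope of the assay.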